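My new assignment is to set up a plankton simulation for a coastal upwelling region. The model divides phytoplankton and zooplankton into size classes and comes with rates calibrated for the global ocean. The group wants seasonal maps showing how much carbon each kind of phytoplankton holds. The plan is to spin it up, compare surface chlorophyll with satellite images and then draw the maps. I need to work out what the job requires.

The maps depend on which groups hold the biomass, and chlorophyll cannot settle that. In a California Current model of this type, diatoms stay the scarcest group when all grazers share a low-prey refuge, whether Ivlev, sigmoid or a fixed threshold. The last two improve chlorophyll over plain Ivlev, yet tiny cyanobacteria still lead the region for most or all of the year. With the size-dependent threshold below, diatoms dominate that model's coast. Whether mine behaves alike is something I have to find out.

First, I will compare coastal biomass, group by group, with local observations. If diatoms are about right, the refuge stays.

Second, if they are too scarce, I will give each grazer the threshold T = 0.012·V^0.27 mmol C/m³, with V its volume in µm³. I won't spend runs raising a common threshold, since even 1 mmol C/m³ leaves diatoms last in the California model.

Third, I will compute each grazer's preference-weighted total prey F and set X = max(F − T, 0). Its maximum grazing rate gets multiplied by X/(X + k)·(1 − exp(−ΛX)), where k is the half-saturation constant and Λ = 1 m³/mmol C. This replaces the saturation and refuge factors and nothing else.

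Fourth, I will rerun once with that single change, in a coastal column fed with upwelled nutrients if the full grid is too expensive. I will compare diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and grazer sizes with the matching shared-refuge run and with observations. I should expect fewer grazer classes, mostly nano- and microzooplankton, and still none of the largest diatoms. If the ratio is too low, I can try a coefficient of 0.025, though 0.012 seems nearer the few known thresholds.

Should the rerun disappoint, I will turn to nutrient supply, growth and grazing rates, prey switching and mortality. If diatoms recover and the rest is adequate for phytoplankton maps, I will draw them with the new thresholds.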